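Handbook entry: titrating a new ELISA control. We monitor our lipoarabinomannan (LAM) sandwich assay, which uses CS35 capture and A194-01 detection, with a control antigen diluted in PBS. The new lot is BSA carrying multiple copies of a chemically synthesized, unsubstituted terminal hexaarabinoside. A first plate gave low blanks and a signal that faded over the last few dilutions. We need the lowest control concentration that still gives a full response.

1. Check the antigen's origin. Culture-derived LAM carries esters that probably hide arabinan epitopes, so mild base lowers the amount needed for saturation. This synthetic glycan is unsubstituted and has nothing to unmask.
2. Use the conjugate as supplied, since alkali would only risk damaging its carrier.
3. Run duplicate twofold dilutions with blanks, covering baseline and plateau so that both are well defined.
4. Fit a four-parameter logistic curve and choose the lowest tested concentration on the plateau, which gives full signal without wasting control.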